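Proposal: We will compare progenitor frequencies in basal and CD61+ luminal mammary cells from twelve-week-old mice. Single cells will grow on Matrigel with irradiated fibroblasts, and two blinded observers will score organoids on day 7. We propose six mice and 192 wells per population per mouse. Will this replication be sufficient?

Review: Before discussing numbers, consider that the endpoint has a minimum detectable size. A criterion that some true cases cannot meet produces a consistent undercount in their group. For example, requiring membrane proteins to pull each other down in both directions rejects real partners, possibly because their antibody tags are buried.

Here the casualties are small luminal clones, and roughly half the productive luminal wells will be scored negative. More mice would only make a spurious basal advantage more convincing, and blinding cannot help.

Please budget first for replating every well separately, including apparently empty ones, into a 6–7 day adherent colony assay. Define frequency as the proportion yielding epithelial colonies, and report output per clone separately. Then choose the number of mice from the variation between animals in a pilot scored that way.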